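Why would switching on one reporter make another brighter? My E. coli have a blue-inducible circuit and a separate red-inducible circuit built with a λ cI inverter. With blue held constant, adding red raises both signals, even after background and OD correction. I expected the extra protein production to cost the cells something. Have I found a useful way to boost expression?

Red is probably relieving suppression. Your inverter makes the most cI when its output is off, and cI can lower expression even from circuits with no designed cI target. Reporter burden predicts the opposite direction. List the expected cI level for each lighting condition, and check whether the blue-controlled signal dips wherever cI is high. Then repeat with the red sensor minus its inverter. If the red dependence vanishes, the inverter is implicated, although this control neither matches protein load nor reveals the mechanism. Evidence is limited, so test your own pairing.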